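In thin tissue cryosections on poly-L-lysine-coated waveguide chips, combining phalloidin with a CellMask membrane dye can produce dense bright spots of actin-channel signal on the chip surface. These degrade co-stained images and could be mistaken for actin puncta. The evidence is qualitative.

Phalloidin without the membrane dye does not give the spots. They occur with both Atto647N and Atto565 phalloidin, and with CellMask Orange and Deep Red, so swapping between these is no remedy. The mechanism is unknown. The stains may interact directly, or CellMask adsorbed to the coating may trap phalloidin. Bleed-through from CellMask aggregates is also possible.

For clean actin images, give up the membrane channel:

1. Wash off the sucrose-methylcellulose cryoprotectant. Three 10-minute PBS washes at 37 °C are workable for placenta and kidney, but the best temperature varies between samples.
2. Stain with Phalloidin-Atto565 at 1:100 in PBS for 15 minutes, then wash twice for 5 minutes in PBS.
3. Stain nuclei with Sytox Green at 1:500 for 10 minutes, and repeat the two washes.

Anything fluorescent on a waveguide sits in the strongest excitation, so surface deposits stand out. Lipophilic dyes commonly stick to surfaces, and you should expect a separate background from CellMask, DiI or DiO on similar chips. Bleaching the membrane dye before recording is a workable way to handle this, and generally leaves a stable tissue signal, possibly because dye nearest the chip bleaches first. Keep that step if it improves contrast, but do not count on it to remove spots.

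The spots are known from Tokuyasu sections stained with CellMask first and without blocking. Whether another surface preparation or staining order avoids them isn't established. On a similar system, include single-stain controls and inspect the bare surface by default.

If you need both signals and your conclusion depends on fine actin detail, check first. Stain neighboring sections in separate wells with phalloidin alone, CellMask alone and both. Image every channel with identical settings at low and high magnification, on and off tissue. Spots with one stain alone point to its own aggregation, sticking or bleed-through.

If no spots appear, co-stain. If they need both stains and stay off the tissue, mask them. If they overlap tissue, excluding them could discard real puncta, so first try staining adjacent sections on separate chips, which sacrifices fine colocalization. Blocking and reversing the order are unproven alternatives.

Co-staining is fine for identifying large structures such as brush borders, and phalloidin can combine cleanly with nuclear and antibody labels. Co-stain when you need both signals for anatomy, and omit the membrane dye when you need to quantify actin and cannot check.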